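Why do disease genes look so unusual in interaction networks? Partly because they come from particular biological functions, which have unusual connections anyway. Control genes with matching functions usually narrow the gap. Any group can stand out on a score because of an ordinary trait that its members share.

Users should bear this in mind with bookings like the following.

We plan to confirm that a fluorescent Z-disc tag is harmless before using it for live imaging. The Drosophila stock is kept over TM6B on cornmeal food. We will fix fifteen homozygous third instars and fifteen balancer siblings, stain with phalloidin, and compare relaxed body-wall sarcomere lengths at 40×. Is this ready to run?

As with random genes, these controls differ from the test group in another trait that affects the score. Here it is body form. TM6B carries Tubby, which shortens sarcomeres, and smaller third instars can have shorter sarcomeres too. A harmless tag could seem to lengthen them and be discarded.

Before booking, replace the siblings with similarly sized, untagged, non-Tubby larvae. Experience varies between labs, so use a pilot session to plot sarcomere length against fibre length. Image one muscle throughout, such as VL3, and compare larval means within a fibre-length window fixed beforehand, for example 400–500 µm. If tagged sarcomeres still measure longer, test crawling, because reduced contraction can produce that result indirectly.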